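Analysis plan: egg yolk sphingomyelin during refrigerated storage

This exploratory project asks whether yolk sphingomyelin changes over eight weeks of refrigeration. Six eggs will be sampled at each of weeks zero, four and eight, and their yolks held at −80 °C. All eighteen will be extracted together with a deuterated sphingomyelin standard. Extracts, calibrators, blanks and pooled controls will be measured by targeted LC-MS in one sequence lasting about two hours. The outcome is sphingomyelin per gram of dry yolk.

One calibration curve will serve all samples. Repeated curves are needed when injections extend over several plates, days or instruments, because a sphingolipid's response ratio can change even against its own labelled analogue. In this project, the eight weeks separate only the sampling dates. Every extract will be injected within about two hours of the calibrators, so ordinary calibration is appropriate.

1. Yolks will be freeze-dried, and weighed portions will receive equal amounts of internal standard before extraction. A little of each extract will be combined to make the pooled control.
2. Eight calibrators covering the expected range will be prepared in analyte-free matrix and injected first, followed by a blank. The eighteen extracts will follow in random order, with four pooled control injections spread from beginning to end.
3. The line R = a + bC will be fitted with 1/C weighting, where R is the analyte-to-standard area ratio and C is concentration. It will be accepted when r² is greater than 0.99 and no fewer than six calibrators back-calculate to within 25% of their assigned values.
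4. Each extract and control will be quantified as C = (R − a)/b. Results will then be adjusted for dilution, extract volume and dry mass.
5. Routine review will confirm that the blank is negligible, that samples lie within the calibrated range, and that the controls are level with a coefficient of variation of at most 25%. Any failure will be investigated and the sequence repeated.
6. Storage times will be compared by one-way analysis of variance on log concentrations, with the egg as the experimental unit. Changes from week zero will be presented as ratios with 95% confidence intervals.

No additional calibration series or adjustment for injection time is planned.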